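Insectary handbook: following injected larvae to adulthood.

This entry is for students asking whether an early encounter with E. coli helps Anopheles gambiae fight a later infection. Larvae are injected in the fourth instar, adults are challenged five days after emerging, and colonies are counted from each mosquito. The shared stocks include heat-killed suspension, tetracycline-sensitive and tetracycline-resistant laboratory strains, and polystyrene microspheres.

1. Inject the sensitive strain alive (69 nL, about 34,000 colony-forming units). Expect adult loads below half of control levels, whereas the killed suspension offers little or no protection.
2. Include untreated, sterile-broth, killed-cell and microsphere groups. The stimulus seemingly must remain through pupation, and beads test this without infection. Support for that explanation is narrow, so check that beads protect our colony.
3. Challenge with the resistant strain and plate on tetracycline after 24 hours. This keeps carryover out of your counts without killing the larval inoculum.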